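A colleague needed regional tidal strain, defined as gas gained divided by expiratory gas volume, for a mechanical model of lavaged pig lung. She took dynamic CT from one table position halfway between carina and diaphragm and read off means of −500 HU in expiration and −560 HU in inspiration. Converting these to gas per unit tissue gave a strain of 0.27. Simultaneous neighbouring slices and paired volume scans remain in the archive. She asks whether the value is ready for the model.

The strain is probably too low. Her conversion assumes that both densities belong to the same tissue, but inspiration shifts the lung caudally. At this level in pigs, density increases towards the hila by about 3 HU/mm, so the tissue entering the plane is denser than the tissue leaving it. Part of the expansion goes unseen.

She should correct the density before converting it.

1. Retrieve three adjacent slices acquired together during ventilation, avoiding breath holds because they permit extra recruitment. Exclude large vessels and bronchi uniformly.
2. Fit a line to inspiratory mean density against position. Call its slope g, positive towards the head.
3. Warp the expiratory volume onto the inspiratory one by deformable registration, verify the alignment, and measure the slice's mean caudal shift, d. Repeat for each PEEP modelled and for ventral-to-dorsal bands, since lavaged lung moves most in its middle third.
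4. Calculate tissue change = observed change − g × d, as inspiration minus expiration. Add this to the expiratory density to get the corrected inspiratory density.
5. Convert to gas fractions with F ≈ −HU/1000, allowing separately for any contrast agent. Then strain = (Fi − Fe) / [Fe × (1 − Fi)], where i and e denote inspiration and expiration and tissue volume is assumed constant.

For illustration, g = 3 HU/mm and d = 5 mm would turn −60 HU into −75 HU. Inspiratory density would be −575 HU and strain about 0.35. A modest density bias would thus have removed over a fifth of the model's input.

She should use her own g, because experience across laboratories is mixed and other injury models may lack this gradient. The correction also awaits direct validation, so she should compare tracked-tissue with fixed-plane changes in her volume scans. Until then, 0.27 should be marked as a probably conservative fixed-plane estimate.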